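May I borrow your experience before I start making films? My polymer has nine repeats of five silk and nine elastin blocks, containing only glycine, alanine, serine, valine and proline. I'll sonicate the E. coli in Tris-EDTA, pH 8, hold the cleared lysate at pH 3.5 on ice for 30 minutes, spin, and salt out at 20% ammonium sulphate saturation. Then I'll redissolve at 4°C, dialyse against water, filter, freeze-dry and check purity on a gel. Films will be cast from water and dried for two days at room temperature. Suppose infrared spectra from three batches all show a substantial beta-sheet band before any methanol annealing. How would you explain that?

The band near 1625 cm⁻¹ reports on backbone carbonyls, so I would first ask what you would see without any silk sheets. Assuming the usual six-residue silk and five-residue elastin blocks, about 12% of your peptide bonds precede proline. These tertiary amides absorb at low frequency and, with strongly hydrogen-bonded elastin turns, can contribute in the sheet region. Retained water adds a broad band near 1640 cm⁻¹. Together they could produce a shoulder and inflate a fitted sheet percentage. They are a less likely explanation for a strong, narrow peak with a partner near 1695 cm⁻¹, particularly when about 40% of the chain is silk.

Could the acid step have altered the polymer? None of your side chains ionises, so pH 3.5 changes little beyond the terminal charge, and hydrolysis in 30 minutes on ice is negligible. Any large aggregates would also leave in the spin. I would not blame that step.

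Salting out and freeze-drying are more plausible opportunities for ordering because they bring chains together. However, extensively crystallised silk redissolves poorly in water, so these steps probably pass on small nuclei at most. Casting then gives concentrated, still mobile chains many hours to associate, and five consecutive silk blocks are enough to do so without methanol.

I would therefore explain the band mainly as spontaneous beta-sheet formation by the silk blocks during slow drying, with some overlapping elastin absorption. Methanol promotes further ordering but is not needed to start it. Go ahead as planned, and compare well-dried samples of the powder, a rapidly dried film, the two-day film and an annealed film. Growth of the band between powder and slow film would place the assembly during casting. If you want an absolute sheet percentage, include an elastin-only reference.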